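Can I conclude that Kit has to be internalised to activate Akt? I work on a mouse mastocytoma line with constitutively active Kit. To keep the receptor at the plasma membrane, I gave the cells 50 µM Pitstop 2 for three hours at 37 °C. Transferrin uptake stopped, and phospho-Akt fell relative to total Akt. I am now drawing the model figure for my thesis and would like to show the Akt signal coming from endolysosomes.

**Best answer:** Not yet, because you may simply have less Kit. Closing clathrin pits appears to divert the mutant into raft-dependent uptake, which leads to degradation within about three hours. Repeat with 50 µM Pitstop 2 plus 1 µg/mL filipin, added together, alongside vehicle and each drug alone. Interpret Akt only if Kit stains at the surface and its mature band (about 160 kDa), divided by a loading control, stays near the vehicle level. Rescue rests on one mouse line and other labs' results are mixed, so verify it before drawing your model.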